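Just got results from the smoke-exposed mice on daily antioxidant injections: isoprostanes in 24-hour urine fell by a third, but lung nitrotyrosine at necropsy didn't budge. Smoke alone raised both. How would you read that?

I'd read it as less systemic lipid peroxidation, with lung protection still unproven. The results can both be right, because urine integrates the whole body over a day, while lung nitrotyrosine reflects different chemistry in one tissue at one time. Smoke raised both, so both assays can detect a change.

I'd consider these explanations, in this order:

- The harvest may have missed the effect, particularly if necropsy came a day after the last injection. The urine includes the hours of peak drug activity, whereas lung nitration may have rebounded. Harvesting earlier tests this, and split dosing or a minipump would improve coverage.
- The antioxidant may not block nitration. Nitrogen dioxide from smoke and myeloperoxidase from neutrophils can keep nitrating proteins while lipid peroxidation falls. In that case, lung isoprostanes are the better readout for this drug.
- Too little drug may reach the lung during exposure, with the urinary drop coming from other tissues. Dosing 30 to 60 minutes before smoke, or by the airway, could help.
- Whole lung may hide a local improvement, or retain old adducts if smoking preceded treatment. Staining sections addresses the first, and treating from the first exposure addresses the second.

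Start by measuring F2-isoprostanes in any lung stored at −80°C, ideally by mass spec, adding BHT during homogenization to prevent artifactual oxidation. If they're down, the drug protects lung lipids and the discrepancy is specific to nitration. If they're unchanged, timing or delivery is likelier. Check that the urinary drop holds per creatinine too, since mouse collections are often incomplete.

In the next cohort, harvest about 2 and 24 hours after the final dose, keeping the interval since smoke constant. Perfuse out the blood, and add lavage cell counts, myeloperoxidase and histology. If those improve while nitrotyrosine stays high at both times, you have evidence of lung protection without a fall in bulk nitration.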